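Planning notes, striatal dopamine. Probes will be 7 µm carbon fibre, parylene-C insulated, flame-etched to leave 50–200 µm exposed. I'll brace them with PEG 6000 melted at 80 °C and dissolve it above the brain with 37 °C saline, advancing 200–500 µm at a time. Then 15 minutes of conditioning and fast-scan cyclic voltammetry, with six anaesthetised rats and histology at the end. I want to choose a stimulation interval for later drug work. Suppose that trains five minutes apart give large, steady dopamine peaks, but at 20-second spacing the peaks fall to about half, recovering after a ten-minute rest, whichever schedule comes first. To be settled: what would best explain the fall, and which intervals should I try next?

The best explanation is reversible depression of dopamine release, mainly because the releasable vesicle pool refills incompletely in 20 seconds, possibly with some D2 autoreceptor inhibition. Next I'll try 1, 2, 3 and 5 minutes, in counterbalanced order with ten-minute rests between blocks.

Could residual PEG, fouling or tissue damage be responsible? These would cause a persistent loss or a drift with time, whereas this fall follows stimulus spacing in either order and reverses with rest. Refilling over minutes fits well. For drug work, I'll use the shortest interval whose repeated peaks stay within about 10% of the rested response, keeping five minutes as the default.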